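Complementation is meant to show that putting deleted genes back restores a lost function. In Mycobacterium marinum, returning esxB and esxA can restore growth inside amoebae even though EsxA protein stays below a blot's detection limit. Growth probably requires very little of it, so full growth is no proof of full expression.

Likewise, platelets spread on glass keep their outline and aligned actin fibres when a myosin inhibitor has halved their pulling force. A little motor activity probably suffices to build them. The mechanisms differ, but each readout stays near its maximum while the quantity beneath it falls.

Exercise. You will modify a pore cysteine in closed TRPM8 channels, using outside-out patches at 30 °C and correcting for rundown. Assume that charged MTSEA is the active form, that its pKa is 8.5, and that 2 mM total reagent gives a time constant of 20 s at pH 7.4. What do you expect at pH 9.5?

Solution. We have one response to one large dose, with no indication of where it lies on the dose-response curve. If it lies on the plateau, much of the dose is surplus. Charged MTSEA stands in for EsxA or myosin activity, and modification rate for growth or shape.

The charged form falls from 1.85 to 0.18 mM, suggesting 200 s. Near saturation the true value would be much shorter, and you might wrongly abandon the assumption about the active form.

At one site in the related channel TRPV1, this drop slows modification only about twofold, probably because a slow conformational step limits the rate. Greater thiolate reactivity need not accelerate such a reaction. Similar behaviour here would give about 40 s, but neither that site nor the analogies establish that TRPM8 saturates.

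Before committing to a number, measure at 2 and 0.1 mM at each pH. Plot the time constant against inverse charged concentration and fit τ = τmin × (1 + K/C). If the intercept is negligible, use proportional scaling. Otherwise take τmin from the intercept and K, the concentration giving half the maximal rate, from slope divided by intercept, and predict from those.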